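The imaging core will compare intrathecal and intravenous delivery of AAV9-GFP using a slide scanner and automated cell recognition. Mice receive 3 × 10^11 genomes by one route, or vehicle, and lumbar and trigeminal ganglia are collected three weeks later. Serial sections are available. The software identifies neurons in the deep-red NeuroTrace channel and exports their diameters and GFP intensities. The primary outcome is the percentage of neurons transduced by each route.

The software finds neurons through a stain that the treatment can erase. High-dose intrathecal delivery can leave intensely GFP-positive neurons without Nissl signal and replace others with satellite cell nodules. Damage tends to be less after intravenous delivery and in trigeminal ganglia, so errors may not cancel between groups. Steps 2 and 6 are the main safeguards.

1. Slides will be coded and scanned below saturation, with DAPI and a second neuronal marker where possible. The software will outline nucleated NeuroTrace neurons without access to GFP.
2. A blinded reader will view those outlines over GFP and add missed cells of neuronal size and shape with an identifiable nucleus, flagged as Nissl-negative. Indeterminate profiles will be listed separately.
3. Tight groups of small nuclei will be removed from the counts and logged as possible sites of neuronal loss.
4. One GFP threshold, taken from identically processed vehicle ganglia, will apply to every outline.
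5. For each animal and ganglion type, we will report 100 × (P + A)/(N + A) and 100 × P/N. N is the automated neuron count, P its positives and A the added positives. The second marker will be checked for neurons lacking both signals, bearing in mind that injury may dim it too.
6. Adjacent hematoxylin and eosin sections will be scored blind as showing no lesions, increased mononuclear cells, or nodules replacing one or several neurons.
7. Neurons per section and size proportions, split at about 22 µm, will be compared with vehicle. Agreement argues against extensive loss, but measuring loss would require stereology. Groups with lesions will be reported as percentages of surviving neurons.

The correction has not been validated and its size is unknown, which is why both estimates will appear. Automated counts alone will be accepted where additions are negligible and histology is healthy. Any change of dose, lot, transgene or timing will trigger a fresh check.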